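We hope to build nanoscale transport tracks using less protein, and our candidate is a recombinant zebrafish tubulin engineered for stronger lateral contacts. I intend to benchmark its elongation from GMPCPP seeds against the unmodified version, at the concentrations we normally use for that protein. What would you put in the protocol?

Put a downward titration of the pure engineered tubulin first, reaching far below your usual concentrations, with unmodified protein as a control. Your benchmark alone could reject a good candidate, since strong assemblers can be active yet unmeasurable there. If the proteins grow only in separate ranges, compare their rate-versus-concentration slopes.

Only if no concentration works should you try mixing them 1:1, which is a gamble outside yeast α-V410A. Benchmark against unmodified protein at matching totals, chosen so the unmodified half cannot grow alone, and record the result as the mixture's performance.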